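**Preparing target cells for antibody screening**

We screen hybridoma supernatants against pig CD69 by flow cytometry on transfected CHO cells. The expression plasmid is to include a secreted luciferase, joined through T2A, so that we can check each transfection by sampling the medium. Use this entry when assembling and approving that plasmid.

CD69 has type II topology, and here it shares a reading frame with a secreted protein.

1. Encode CD69 first, without a stop codon or added leader, because the downstream position can almost erase surface expression.
2. Add T2A, then luciferase with its signal peptide. Allow the resulting extracellular tail on CD69, since losing display is the bigger risk.
3. Approve cells by surface staining with a validated reagent, because luminescence can stay bright without display.
4. Compare the reverse order and separate plasmids once, because this precaution comes from just one other protein pair.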